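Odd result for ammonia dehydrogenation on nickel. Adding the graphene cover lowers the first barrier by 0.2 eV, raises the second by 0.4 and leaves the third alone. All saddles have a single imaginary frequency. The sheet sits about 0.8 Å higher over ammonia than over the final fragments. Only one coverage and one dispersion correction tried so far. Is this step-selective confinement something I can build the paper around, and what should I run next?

Possibly, but treat it as a working hypothesis for now. Step selectivity is physically reasonable, but the 0.8 Å height change means your barriers may include the work of moving graphene, which depends on the dispersion correction and cell size. In a small cell, one molecule lifts the whole sheet.

First, split each barrier shift using single points at the initial and transition states, with graphene removed and with graphene alone. This separates changes in the nickel and adsorbate geometry, sheet bending and interaction with the cover. Plot the shifts against the height change from reactant to saddle. If the sheet drops during step one, recovered adhesion may explain the lower barrier.

Next, reoptimize those states with a different dispersion treatment, such as optB88-vdW if you used D3. Then repeat the first two steps in a larger cell and at a second coverage, with matching bare references. Keep the spin settings and treatment of leftover hydrogen consistent, add zero-point corrections, and confirm that each saddle connects the intended minima.

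Check sliding too. Once graphene lifts off nickel, its lateral position is uncertain and may affect one barrier more than another. Compare a fully relaxed pathway with one where every carbon keeps its starting x and y while z relaxes, keeping the two sets of energies separate.

If the pattern survives, build the paper on it, with a small microkinetic model for each set, including ammonia entry and nitrogen recombination, to show whether the rate changes. If it doesn't, calculate barriers at three or four fixed sheet heights and make gap dependence the story, or report ranges if sliding is the cause.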